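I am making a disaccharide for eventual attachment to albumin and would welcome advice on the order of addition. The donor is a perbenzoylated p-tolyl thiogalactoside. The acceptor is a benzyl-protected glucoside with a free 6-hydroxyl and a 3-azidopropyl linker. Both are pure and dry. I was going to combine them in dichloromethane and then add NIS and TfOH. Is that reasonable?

Yes, go ahead and combine them. Premixing becomes risky when the acceptor contains something a thiophilic promoter can attack, notably a thioester such as an S-acetyl linker. Such couplings can give very little product, and the remedy is to use up the promoter on the donor before introducing the acceptor. Your linker ends in an azide, which tolerates these conditions, and your acceptor contains no sulfur. Separate activation is unnecessary.

Stir the acceptor with 1.2 equivalents of donor and activated 4 Å sieves in dry dichloromethane under argon for 30 minutes. Cool to −20 °C, then add 1.3 equivalents of NIS and 0.1 equivalent of TfOH, both relative to acceptor. Follow the reaction by TLC, warming toward 0 °C if it is sluggish. Neutralize with triethylamine, filter, wash with aqueous thiosulfate, and purify on silica.

Something around 70–80% is a fair expectation for a primary alcohol. Establish the product's identity by mass spectrometry, and check the new linkage from its anomeric coupling constant.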